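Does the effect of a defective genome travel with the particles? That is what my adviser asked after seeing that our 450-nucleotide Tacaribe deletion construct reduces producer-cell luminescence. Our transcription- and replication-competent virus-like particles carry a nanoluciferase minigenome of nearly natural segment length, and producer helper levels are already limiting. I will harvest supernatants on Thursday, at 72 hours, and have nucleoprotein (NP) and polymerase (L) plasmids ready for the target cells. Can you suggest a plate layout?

Target luminescence depends on the supply of NP and L as well as on how much minigenome arrives. In the Tacaribe system, overexpressing both can bring inhibited samples almost level with controls despite reduced packaging, probably because the genomes no longer have to compete.

Leave half the plate untransfected, and answer your adviser from that half. Give the other half NP and L for comparison. On each side, include deletion supernatant, control supernatant, control dilutions, and supernatant from producers without L. Read 72 hours later.

Provided the untransfected control is well above the no-L wells and weakens on dilution, calculate deletion divided by control for each half. An untransfected ratio below one shows carryover, even if the other ratio is near one. If helpers prove indispensable, titrate area-adjusted amounts and recheck the dilutions, because masking at low doses is untested.

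Save particles to measure both RNAs. To claim continued competition in targets, beyond reduced delivery, you will need another transfer with minigenome input matched.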